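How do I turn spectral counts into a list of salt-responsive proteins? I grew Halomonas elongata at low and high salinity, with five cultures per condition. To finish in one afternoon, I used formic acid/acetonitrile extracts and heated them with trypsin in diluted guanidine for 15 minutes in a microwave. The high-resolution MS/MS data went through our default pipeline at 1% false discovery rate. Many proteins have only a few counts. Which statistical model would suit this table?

Your 15-minute microwave digest in guanidine matters more right now than the model. It can leave most peptides with several uncut sites, while default pipelines commonly allow just two. Spectra from the longer products go unassigned, thinning your counts and letting differences in digestion resemble salt responses. Missed-cleavage statistics from your current table cannot reveal what was excluded.

Make a histogram of neutral mass, z × (m/z − 1.0073), using the charge z and m/z of every precursor selected for fragmentation. In well-cut samples, only a small minority exceed 3,000 Da.

Then search again with five missed cleavages, a maximum near 6,000 Da, and length and charge settings that cover your ions. Expect roughly two to three times as many peptides, though not necessarily proteins. That estimate has a slim basis, so run files from both salinities at each limit from two to five with identical filtering. Extend the series if it keeps rising, and reprocess everything at the smallest value near its plateau. Confirm that the additions carry extra uncleaved sites and clearly outscore decoys.

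After rebuilding the table, fit a negative binomial model with sample normalization and multiple-testing correction.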